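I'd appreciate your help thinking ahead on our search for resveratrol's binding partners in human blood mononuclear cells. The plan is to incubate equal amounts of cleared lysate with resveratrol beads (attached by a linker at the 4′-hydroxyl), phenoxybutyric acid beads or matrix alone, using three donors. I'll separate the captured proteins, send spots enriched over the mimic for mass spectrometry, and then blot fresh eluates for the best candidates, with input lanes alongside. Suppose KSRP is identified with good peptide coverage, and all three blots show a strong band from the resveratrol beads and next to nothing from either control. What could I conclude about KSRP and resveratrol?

The two controls deal with the usual reasons for a protein to turn up on beads. Matrix alone tests for sticking to the support, while phenoxybutyric acid tests for binding to a similar linker and aromatic group. A strong band with resveratrol and almost none with either control, from equal inputs, means that capture depends on the resveratrol portion. Good peptide coverage and blots of fresh eluates identify the protein in two independent ways, and three donors show that the finding is reproducible.

The point that most affects your wording is that a lysate contains complexes. KSRP binds RNA and other proteins, so it could reach the beads through a partner and give exactly the same blot. That would still be a real, selective association, but calling it direct requires binding with purified KSRP. Competition with free resveratrol would extend the finding to the untethered compound. Attachment through the 4′-hydroxyl may make you miss proteins that need that group, but it does not undermine a positive result.

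You could conclude that KSRP from human blood mononuclear cells associates selectively and reproducibly with immobilised resveratrol, either directly or within a complex, and that this does not require a free 4′-hydroxyl. That makes it a well-supported candidate target and a sound choice for direct binding and functional experiments.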